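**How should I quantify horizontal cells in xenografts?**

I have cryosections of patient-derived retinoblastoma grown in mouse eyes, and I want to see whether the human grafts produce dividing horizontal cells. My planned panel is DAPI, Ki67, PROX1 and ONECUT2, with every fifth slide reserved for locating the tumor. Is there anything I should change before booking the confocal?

Replace ONECUT2 with a cone marker such as CRX. Cycling human tumor cone precursors can express PROX1 and transcribe ONECUT2, so agreement between them could still give you false neurons. Your reserved slides cannot classify individual cells.

Using z-stacks within the graft, count PROX1-positive, CRX-negative candidates, then calculate their Ki67-positive fraction. Tally double-positives separately as cone-like. This approach is unvalidated in grafts, so check that CRX labels your tumor and spares normal horizontal cells. Don't assume this explanation for tumors of mouse origin, where interneurons themselves can proliferate.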